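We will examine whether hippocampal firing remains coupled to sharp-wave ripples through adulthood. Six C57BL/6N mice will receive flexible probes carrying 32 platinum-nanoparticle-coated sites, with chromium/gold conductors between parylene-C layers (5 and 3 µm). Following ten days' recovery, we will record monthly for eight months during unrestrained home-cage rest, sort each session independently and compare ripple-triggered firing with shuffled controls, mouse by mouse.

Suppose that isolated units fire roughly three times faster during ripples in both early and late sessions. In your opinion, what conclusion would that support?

If persistent coupling were the wrong conclusion despite clean shuffles, the error would have to arise before shuffling, during spike or ripple detection. One candidate is ageing of the coating or parylene, which could raise noise and hide small spikes. That would reduce unit yield, but each unit's ripple firing is compared with its own baseline in the same session, so proportional losses largely cancel. To manufacture a threefold increase, degradation would have to add events selectively during ripples while leaving convincing isolated waveforms. That is unlikely.

A second candidate is contamination between the two signals. Spike waveforms can leak into the ripple band, and neighbouring spikes can be misassigned during population bursts. Shuffling would expose neither. However, a single spike is brief compared with a ripple lasting tens of milliseconds, and misassignment would have to supply about two thirds of an uncoupled unit's ripple spikes to explain the result. For well-isolated units and ordinary ripple duration criteria, these effects might adjust the ratio but are unlikely to create it. A threefold rise is also physiologically reasonable.

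The result would therefore support the conclusion that hippocampal firing remains coupled to sharp-wave ripples during rest, at broadly similar strength, across the eight months sampled in these mice. Because sessions are sorted independently, this describes the recorded population at each age and does not establish that the same individual neurons keep their coupling.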